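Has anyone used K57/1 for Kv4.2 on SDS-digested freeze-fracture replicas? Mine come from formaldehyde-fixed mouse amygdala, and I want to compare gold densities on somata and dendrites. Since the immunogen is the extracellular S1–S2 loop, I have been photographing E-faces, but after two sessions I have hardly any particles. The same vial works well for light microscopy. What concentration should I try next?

Nearly empty E-face images arise because fracturing separates the membrane leaflets, and in fixed rodent amygdala K57/1 labels the protoplasmic face (P-face), despite its extracellular immunogen. Searching only E-faces can miss essentially everything.

Before changing the concentration, inspect both faces on your existing grids. The reversal is unexplained and the evidence is limited, so check it against a Kv4.2 C-terminal antibody and identically processed knockout tissue. If the P-face gold matches that antibody and disappears in the knockout, treat it as specific and measure your densities there.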